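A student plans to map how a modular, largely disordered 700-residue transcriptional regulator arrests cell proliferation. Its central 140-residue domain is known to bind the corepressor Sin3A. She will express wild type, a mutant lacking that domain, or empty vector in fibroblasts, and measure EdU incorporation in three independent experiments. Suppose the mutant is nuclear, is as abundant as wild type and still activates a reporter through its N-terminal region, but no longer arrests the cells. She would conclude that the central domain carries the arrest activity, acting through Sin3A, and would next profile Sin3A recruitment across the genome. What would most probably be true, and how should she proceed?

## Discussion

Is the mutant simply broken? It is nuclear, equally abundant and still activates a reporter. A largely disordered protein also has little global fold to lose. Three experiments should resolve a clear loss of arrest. But what do those controls say about the sequence beside the cut? Nothing. Abundance and localisation show that the protein is present in the right place. The reporter vouches for the N-terminal region. Replication repeats the same junction three times. If joining the flanks disabled an arrest element next door, every result would look the same.

Can that happen in a disordered protein? I could not predict it from the architecture, but there is some experimental evidence that it can. A large deletion can silence an intact neighbouring segment while distant functions survive. How often is unclear. So she could report an inactive mutant, but assign neither the domain nor Sin3A.

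What would locate the activity? I would postpone profiling and tile the 140 residues and both flanks with small deletions, leaving no gaps. About 10 to 25 residues each is a practical size. Alongside, she should test tagged truncations from both ends by EdU, including fragments lacking the domain. Any small deletion that loses arrest needs a scrambled replacement of equal length. If arrest returns, that segment probably supplies spacing.

If only a flank is required and a fragment containing it works without the domain, the activity belongs there. If the required sequence and smallest active fragment coincide within the domain, her location holds, and Sin3A binding mutants come next.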